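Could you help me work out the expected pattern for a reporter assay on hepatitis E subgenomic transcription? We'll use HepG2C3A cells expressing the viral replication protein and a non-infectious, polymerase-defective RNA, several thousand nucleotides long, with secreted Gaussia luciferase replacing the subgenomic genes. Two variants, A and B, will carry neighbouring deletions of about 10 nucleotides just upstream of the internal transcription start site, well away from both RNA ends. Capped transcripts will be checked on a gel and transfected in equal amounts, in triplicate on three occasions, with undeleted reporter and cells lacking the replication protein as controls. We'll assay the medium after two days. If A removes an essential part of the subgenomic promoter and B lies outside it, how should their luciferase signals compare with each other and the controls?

To give a strong signal, your transfected RNA must be copied into a negative strand by the supplied replication protein, and that strand must then direct synthesis of the subgenomic message. Luciferase sits far downstream on the input RNA, so direct translation should contribute little. The cells lacking replication protein measure that leak, including any from broken transcripts.

A deletion could lower the signal indirectly by impairing synthesis or stability of the negative strand. To mimic promoter loss, however, it would have to remove most of that template. Ten nucleotides out of several thousand, well away from the terminal signals where copying begins, are unlikely to do so. Normal output from neighbouring B would also argue against general sensitivity to deletions there. Strand-specific RNA measurement could formally exclude an effect peculiar to A, but I would not expect one.

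The deletions may also overlap the end of the ORF1 coding sequence and shift its frame. That would matter in a self-replicating construct, but your working protein is supplied separately and the reporter's own polymerase is already defective.

I would expect A to fall to, or close to, the level in cells lacking the replication protein, while B should be about as bright as the undeleted reporter and well above that background. Without replication protein, all three RNAs should give similarly low readings. Because secreted Gaussia accumulates over the two days, A may remain somewhat above medium alone, so judge it against the cells lacking replication protein.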